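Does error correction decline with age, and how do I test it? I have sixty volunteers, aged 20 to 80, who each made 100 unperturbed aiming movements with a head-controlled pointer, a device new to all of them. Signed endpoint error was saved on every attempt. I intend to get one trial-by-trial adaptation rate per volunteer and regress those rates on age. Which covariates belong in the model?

Get the rates right before choosing covariates. Learning the pointer depresses whole-session rates, so if older volunteers start further off, you could find a spurious decline. For each volunteer, calculate the robust mean error over the final 10 attempts, then 11, and so on up to 100. Select the stretch whose mean has the tightest 95% confidence interval, and verify that it looks level and near zero. Using only that stretch, robustly regress e[t+1] − e[t] on the error e[t], including an intercept. Carry minus the slope into your age model.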